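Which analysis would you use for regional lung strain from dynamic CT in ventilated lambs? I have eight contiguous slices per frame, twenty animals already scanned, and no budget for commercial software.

I would estimate strain from density changes in large, anatomically matched regions, using 3D Slicer and Python, both free. Eight slices usually cover too little lung for dependable 3D registration, because tissue leaves the slab during the breath.

Segment the lung, exclude large vessels and airways, and divide it into ventral, middle and dorsal thirds. Use the central slices at end-expiration, then follow vessel branch points to choose the matching slices in later frames. Calculate gas fraction, F, as mean HU divided by -1000. Gas volume strain is then (Fi - Fe) / [Fe × (1 - Fi)], where i and e denote inspiration and expiration. Substituting each frame for Fi gives a curve through the breath.

This assumes constant tissue mass, so blood shifts and lung liquid clearance in newborns can bias it. It also becomes unstable in nearly airless lung, so report regions denser than about -100 HU separately as non-aerated.

If landmarks stay well inside the slab, B-spline registration in elastix is better for detailed maps. The Jacobian determinant minus one gives total volume strain, which includes tissue and so reads lower. Use 2D registration only for in-plane deformation.

Fix the settings on three lambs, including the one with most movement, before batching all twenty, and treat the lamb as the statistical unit.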